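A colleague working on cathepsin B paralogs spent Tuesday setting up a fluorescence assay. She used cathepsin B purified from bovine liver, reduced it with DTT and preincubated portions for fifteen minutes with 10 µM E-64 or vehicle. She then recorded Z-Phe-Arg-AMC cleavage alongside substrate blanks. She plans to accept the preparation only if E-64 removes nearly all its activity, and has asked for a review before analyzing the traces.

Divide the blank-subtracted initial slope with E-64 by the corresponding vehicle slope, and require a value near zero, just as she proposes. That requirement is unsafe for naturally inactive paralogs whose catalytic cysteine has been engineered back, because they may cleave substrate while resisting inhibition. Her enzyme is ordinary cathepsin B from liver, which E-64 inhibits readily, and her equal preincubations already account for decay. The plan is sound. Substantial residual activity would justify checking the E-64 stock and then the purity of the preparation.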